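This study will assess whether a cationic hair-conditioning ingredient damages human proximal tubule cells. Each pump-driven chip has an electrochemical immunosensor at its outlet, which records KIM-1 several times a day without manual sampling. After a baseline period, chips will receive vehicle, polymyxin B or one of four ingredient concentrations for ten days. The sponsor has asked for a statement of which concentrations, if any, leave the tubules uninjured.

**Rationale.** The sensor trace will be a secondary endpoint. Frequent readings cannot detect a protein that cells do not release, and KIM-1 can hold steady at ten times a concentration that causes death. A polymyxin B response will not validate a negative for this ingredient. Evidence for such misses is limited and their frequency is unknown, so we will check directly.

**Primary endpoint.** We will measure viability in the chips in every arm. We will perfuse 2 μM calcein AM, 4 μM ethidium homodimer-1 and 50 μM Hoechst 33342 at 5 μL/min for 20 minutes, incubate for 10 minutes at 37 °C, and count at least three random regions per tubule. Percent viability equals 100 × (nuclei − dead cells) / nuclei. Each chip contributes one value, and between-chip variability will determine group size. Short plate assays will not substitute, because they differ in both duration and format.

**Delivered exposure.** Lipophilic cations adsorb to plastic and concentrate in cells. Parent compound and metabolites will therefore be quantified by LC–MS/MS in inlet medium, effluent and lysates. Metabolites will count as evidence of uptake. A cell-free chip with its sensor attached will estimate device losses.

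**Sublethal effects.** Parallel chips will undergo RNA sequencing. Altered pathways will be tested with suitable functional assays, such as adhesion, cell cycle or sterol measurements. Monolayer confirmation will be labeled indirect, and we will doubt any mechanism whose strength does not track toxicity across related compounds.

**Decision rules.** Excess death with a level trace will be reported as injury missed by KIM-1. If only a level trace is available, we will state that release did not increase at nominal concentrations and that injury is undetermined. A finding of no detectable injury requires negative direct measures and confirmed exposure, preferably across several donors. Chip injury will not be presented as proof of harm to consumers.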